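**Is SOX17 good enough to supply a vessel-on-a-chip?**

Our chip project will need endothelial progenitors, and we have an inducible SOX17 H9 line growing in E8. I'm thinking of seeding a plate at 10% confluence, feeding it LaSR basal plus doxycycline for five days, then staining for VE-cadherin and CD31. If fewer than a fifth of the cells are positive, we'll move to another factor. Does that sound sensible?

A conversion percentage comes from the factor and its culture conditions together. In H9 cells left in their original wells in LaSR basal, expect SOX17 to give just a few percent VE-cadherin positivity. Replate on day 2 and expect close to half. Your plan could reject a factor that clears your threshold comfortably.

Keep your starting conditions, and use 1 µg/mL doxycycline until day 3, followed by 5 µg/mL. On day 2, lift the cells with Accutase for five minutes at 37°C and reseed at 18,000 cells/cm² on iMatrix-511 with 5 µM Y-27632. From then on, include 25 ng/mL FGF2 to get CD31, which VEGF and EGF won't deliver. Feed daily.

Base medium can also hide activity, so run LaSR basal, mTeSR and plain DMEM/F12 side by side, each with replated, undisturbed and uninduced wells and identical FGF2. On day 5, score VE-cadherin, CD34 and CD31 separately. Count cells too, as replating might improve purity without improving yield. Apply your threshold to the best condition, and use its counts to plan chip seeding.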